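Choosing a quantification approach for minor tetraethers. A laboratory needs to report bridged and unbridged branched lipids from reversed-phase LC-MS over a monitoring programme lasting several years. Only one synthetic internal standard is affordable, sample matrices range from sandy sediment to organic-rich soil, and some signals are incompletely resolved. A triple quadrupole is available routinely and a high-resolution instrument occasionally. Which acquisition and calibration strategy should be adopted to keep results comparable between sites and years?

Use the triple quadrupole in selected ion monitoring (SIM) for all reported values, with C46 GTGT as the internal standard and a matrix reference in every batch. Reserve the high-resolution instrument for confirmation. Report amounts as C46 equivalents, since one standard cannot establish each compound's response.

SIM is preferable because tetraethers spread their signal over many fragments, and bridged and unbridged forms fragment very differently. Multiple reaction monitoring is better where background dominates, but needs its own validation.

- Monitor the protonated molecules at unit resolution, including m/z 1022.0, 1036.0 and 1050.0 and their bridged counterparts at 1020.0, 1034.0 and 1048.0, with at least 15 points per peak. Use positive APCI if available, as it suffers less suppression than electrospray.
- Set retention windows from a characterised extract on your own gradient. Bridged isoprenoids elute before their unbridged forms, but brGMGT-1a can elute just after brGDGT-1a as a double peak, so integrate both once confirmed. Where the compounds overlap, correct 1022.0 for the M+2 isotope peak of 1020.0. Locate the other bridged homologues separately.
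- Add the standard before extraction and establish linearity over five to seven levels. Test each matrix by post-extraction spiking and a fivefold dilution, adding cleanup if results differ by more than about 20%.
- Prepare enough sandy and organic-rich reference extract for the whole programme and freeze it in single-use aliquots. Inject one every ten samples to track and correct drift in response relative to C46. Extract a blank and a homogenised reference solid with each batch.
- Fix the integration rules and quantification limits in advance, and report consistently unresolved peaks as sums at every site. Bridged compounds are isomeric with singly cyclised brGDGTs, so accurate mass cannot separate them.
- Confirm assignments by high-resolution MS/MS for each new matrix, any anomaly and about 5 to 10% of samples.

Set control limits from the first 15 to 20 reference runs, and rerun about 20 archived extracts after any column or instrument change. Keep raw areas alongside corrected values so that the series can be recalibrated if authentic standards become affordable.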